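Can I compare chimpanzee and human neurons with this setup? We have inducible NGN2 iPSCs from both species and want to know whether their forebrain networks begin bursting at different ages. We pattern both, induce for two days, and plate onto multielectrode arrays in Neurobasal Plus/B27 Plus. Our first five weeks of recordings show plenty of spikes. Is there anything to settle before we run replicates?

Array signals arise whenever excitable cells fire near an electrode, whatever brain region those cells resemble. Your spikes therefore cannot show that you have forebrain networks, and your plating medium gives reason for doubt. Human NGN2 neurons placed straight into Plus gain posterior gene expression and lose TBR1 despite earlier patterning. An apparent species difference could reflect unequal responses to that medium.

For the replicates, complete patterning before doxycycline, allowing six days for the human cells. Then plate both species in ordinary Neurobasal with vitamin A-free B27, retaining your other additives. Keep every feed retinoid-free until day seven, and only then move to Plus. By that stage it supports strong firing with little effect on identity.

This timing rests on a handful of human lines, so test it in chimpanzee cells. Give parallel wells of each species early, delayed or no Plus, and measure FOXG1, TBR1, HOXA1 and PRPH at two weeks. You want the first two high and the others low. Also record through week seven, since five weeks may miss bursting.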